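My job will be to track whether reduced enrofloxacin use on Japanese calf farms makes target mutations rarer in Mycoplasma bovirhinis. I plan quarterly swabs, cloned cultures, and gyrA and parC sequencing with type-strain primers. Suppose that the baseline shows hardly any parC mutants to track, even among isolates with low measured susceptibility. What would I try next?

I would be counting across a whole population with a tool tailored to one member. Anything lacking the feature it recognises silently leaves the tally. Gene trappers have this trouble when splicing removes their primer site, and a tagged transcript goes undetected even as its fluorescent product shines.

My equivalent would be a gene too divergent to prime. The baseline would be too low, and a real decline could pass unseen.

Japanese isolates are known to carry such a gene frequently: parC′, often the sole bearer of the Ser80 change while parC stays wild type. So I would return to the stored DNA with separate gyrA, parC and parC′ primers, confirming specificity on an isolate carrying both homologs. Each quarter I would then count isolates with a GyrA Ser83 substitution plus a Ser80 substitution in either.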